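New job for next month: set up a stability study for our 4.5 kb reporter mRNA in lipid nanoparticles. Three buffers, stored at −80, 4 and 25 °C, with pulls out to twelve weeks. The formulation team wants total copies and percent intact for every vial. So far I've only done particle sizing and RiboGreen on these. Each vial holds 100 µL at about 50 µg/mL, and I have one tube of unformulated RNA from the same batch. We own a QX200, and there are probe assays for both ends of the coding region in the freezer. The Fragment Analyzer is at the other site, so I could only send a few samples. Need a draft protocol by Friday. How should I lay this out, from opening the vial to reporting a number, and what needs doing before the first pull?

I'd run both assays as a one-step duplex RT-ddPCR on the QX200. The RNA is partitioned before reverse transcription, so linkage between the ends measures intactness, and the same well gives copies. Making cDNA first with hexamers or oligo(dT) can lose that linkage.

Before the first pull:

- Confirm that one probe is FAM and the other HEX or VIC, then run a 55 to 63 °C annealing gradient.
- Freeze single-use aliquots of the unformulated RNA as a control for every plate.
- Compare that control's percent intact by ddPCR and Fragment Analyzer. Even one-step can miss an end and make intact RNA look broken, and its performance varies between labs. Resolve any large gap before starting.
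- Test mixtures of untreated and heat-fragmented RNA, and check spike recovery and linkage in each buffer.
- Fill separate vials for weeks 1, 2, 4, 8 and 12. Triplicates need 144 including time zero, plus spares.

At each pull:

- Thaw consistently, mix gently and take aliquots for sizing and RiboGreen with and without detergent.
- Add 10 µL to 90 µL of 1% Triton X-100 in TE for 10 minutes at 37 °C. If recovery is poor, switch to column extraction.
- Expect about 2 × 10¹⁰ copies/µL in the vial. Dilute ten-millionfold overall in low-bind tubes, using low-EDTA TE with carrier RNA. Make two independent series, since dilution will dominate your error.
- Load 2 µL per 20 µL reaction in duplicate, with no-template controls. Start with reverse transcription at 50 °C for 60 minutes, then follow the kit's cycling.
- Accept wells with over 10,000 droplets and clear clusters.

Report copies per vial for each end as copies/µL of reaction × 10 × dilution factor × 100, and use their mean as the total. Percent intact is 100 times the software's linkage concentration, which corrects for chance double positives, divided by the mean concentration of the two ends. Give it both raw and relative to time zero.

State that intact means the span between the assays, which excludes the cap and tail. Save your remaining Fragment Analyzer slots for time zero and the best and worst final samples. Add a cell expression check if possible, because lipid adducts can inactivate unbroken RNA.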